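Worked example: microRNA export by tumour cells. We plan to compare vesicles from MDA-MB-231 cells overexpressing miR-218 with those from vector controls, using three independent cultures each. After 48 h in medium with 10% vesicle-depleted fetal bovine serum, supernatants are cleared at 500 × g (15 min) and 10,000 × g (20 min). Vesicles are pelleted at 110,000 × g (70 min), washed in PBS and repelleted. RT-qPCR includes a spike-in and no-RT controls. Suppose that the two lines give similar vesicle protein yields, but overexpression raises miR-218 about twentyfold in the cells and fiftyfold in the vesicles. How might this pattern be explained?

Vesicles sample the cytoplasm, so a twentyfold rise in cellular miR-218 should itself produce a large rise in the pellet. Similar protein yields argue against a big change in vesicle output. That leaves an extra 2.5-fold, about 1.3 PCR cycles, to explain.

One possibility is that protein-bound RNA pellets alongside the vesicles. To explain away the main increase, it would have to supply nearly all the added signal. That is unlikely, since clearing removes large debris, free Argonaute complexes sediment poorly in 70 minutes, and washing reduces soluble carry-over. Some aggregates could survive and contribute to the excess, so RNase protection with and without protease and detergent would matter if you wanted to quantify the enclosed fraction.

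Residual bovine miR-218 is another candidate, but it would add similar background to both preparations. That would shrink the fold change, so it cannot explain your larger one.

The likeliest explanation is that the cells export more miR-218 per vesicle mainly because they contain more. The disproportionate rise could occur because the miRNA outgrows the target transcripts that normally retain it, leaving a larger fraction available for export. Preferential loading by RNA-binding proteins is also possible, but these numbers do not require it. I would report increased vesicle-associated miR-218 with modest apparent enrichment, and compare it with a few unchanged miRNAs in both cells and vesicles before calling that selective sorting.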